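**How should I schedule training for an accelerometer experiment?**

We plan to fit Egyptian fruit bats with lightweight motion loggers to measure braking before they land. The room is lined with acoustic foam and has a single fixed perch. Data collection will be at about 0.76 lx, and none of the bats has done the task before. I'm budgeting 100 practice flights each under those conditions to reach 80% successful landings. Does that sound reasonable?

**Best answer**

Change the lighting for the first stage. Despite their sonar and nocturnal habits, naive Egyptian fruit bats don't reach 80% at 0.76 lx with that much practice. They do reach it in a lit room, and after further practice there they quickly get it back in dim light.

1. Secure the perch exactly where it will be during logging.
2. Train at 28 lx until each bat lands on at least 80% of trials on two consecutive days.
3. Give each about 90 additional trials at 28 lx. Whether they transfer successfully straight after passing is an open question, so keep these in the budget.
4. Turn down to 0.76 lx and retrain to the same two-day standard.
5. Begin logging. Expect roughly four landings per five trials, with more repeated approaches than in the light.

Don't reposition the perch between stages. Trained bats rely on where they remember it being, and often keep pointing their sonar at the old location. In dim light, moving it only 15 cm brings success down to about half of trials.

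If your bats stall, or your arrangement ends up differing from what you describe, start a few naive animals at each light level. Follow them for up to about 100 trials apiece, then move those that pass in the light to the dim setting. If both groups fail from the beginning, inspect the perch and reward. If the dim starters do equally well, you can drop the lit stage. If only the lit starters qualify in dim light, use that route for everyone. For an individual that gets stuck after the switch, try extra lit practice or gradual dimming, though neither is a proven fix.

For the room you describe, budget for all three training stages and run the first session at 28 lx.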